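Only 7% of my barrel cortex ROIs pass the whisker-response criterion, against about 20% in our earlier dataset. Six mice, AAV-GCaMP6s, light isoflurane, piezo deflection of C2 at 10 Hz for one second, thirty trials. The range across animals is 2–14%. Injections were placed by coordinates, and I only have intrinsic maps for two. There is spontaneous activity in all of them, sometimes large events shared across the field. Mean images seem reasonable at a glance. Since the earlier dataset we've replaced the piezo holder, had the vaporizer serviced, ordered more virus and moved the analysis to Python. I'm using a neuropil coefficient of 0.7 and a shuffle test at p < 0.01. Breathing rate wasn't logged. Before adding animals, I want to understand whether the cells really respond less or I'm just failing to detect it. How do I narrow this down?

My first suspect is that some fields missed the C2 column, followed by deeper anaesthesia, but start by running an old dataset through the Python pipeline, since that costs no animals. If 20% becomes about 7%, you have a detection problem. Run the new data through the old code too.

Then work through these:

- Check location. Coordinates can easily miss a barrel about 300 µm wide. Map the other four mice and plot responsive fraction against distance from C2. If centred fields approach 20%, use maps to guide future injections.
- Check anaesthesia. Large shared events suggest a synchronised or burst-suppressed state, and the serviced vaporizer may deliver more at the same setting. Compare event rates with the old recordings, then try roughly 0.5 to 1% isoflurane, logging breathing and holding temperature at 37°C. If the events persist when lighter, consider epileptiform activity.
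- Film the whisker. The new holder may have changed amplitude, direction or distance from the face. Match the old deflection and verify its timing against the imaging frames.
- Inspect the analysis. Compare frame alignment, baseline and response windows, and ROI counts, since extra silent or junk ROIs dilute the percentage. A coefficient of 0.7 is standard, but try 0.5 and check for near-zero corrected baselines. Shared events also widen the shuffle distribution, hiding real responses.
- Look closely at expression. Compare titre, days since injection and the proportion of filled nuclei. If that has risen, dilute the new lot or image earlier.

The quickest discriminator is the stimulus-triggered average of the whole field before neuropil subtraction, old versus new. A normal response points towards detection or cell health, a weak one towards location, state or stimulus, and a shifted one towards timing.

If it's still unclear, reimage one mapped mouse over C2 with a verified deflection at two anaesthetic depths. Only if responses stay small there, with healthy cells and matched analysis, would I believe in a real reduction.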